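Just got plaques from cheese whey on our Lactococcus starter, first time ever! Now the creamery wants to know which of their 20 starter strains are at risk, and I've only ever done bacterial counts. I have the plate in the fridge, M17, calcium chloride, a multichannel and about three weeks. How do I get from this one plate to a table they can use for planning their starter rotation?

Congratulations! Make a stock, then spot dilutions on all 20 strains.

In week one, pick an isolated plaque into 0.5 mL of broth and replate, for three rounds. Use M17 with 0.5% lactose or glucose and 10 mM calcium chloride (added after autoclaving), mixing 100 µL of overnight culture into 3 mL of 0.5% top agar and incubating overnight at 30 °C. Purify different-looking plaques separately. Add a final plaque to 10 mL of barely turbid culture with calcium, wait for clearing, spin, filter at 0.45 µm and refrigerate. Aim for at least 10⁸ PFU/mL.

In week two, use the multichannel to spot 5 µL of tenfold dilutions, down to 10⁻⁷, on each strain, including the original host and a broth-only spot. Test filtered whey too, since it may contain other phages. Divide each strain's titre by the original host's to get efficiency of plating.

In week three, repeat with fresh cultures and compare milk acidification with and without phage over six hours, which also covers strains with poor lawns.

Tabulate strain, plating efficiency, whey result, acidification delay and verdict. Mark plaques or slowed acidification as "at risk", clearing without individual plaques as "uncertain", and neither as "no infection detected". Label the results "plaque-purified lysate, purity not confirmed", since three picks can still leave two phages together, but the strains it infects are at risk either way. Advise against running strains hit by the same lysate consecutively, retest fresh whey monthly, and keep your lysates away from production starters.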